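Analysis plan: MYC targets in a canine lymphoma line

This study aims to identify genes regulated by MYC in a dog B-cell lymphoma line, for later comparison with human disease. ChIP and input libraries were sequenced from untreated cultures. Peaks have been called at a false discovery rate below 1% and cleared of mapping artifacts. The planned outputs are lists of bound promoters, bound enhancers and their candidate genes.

Because MYC binds already accessible DNA, target assignment will use only peaks whose top 250 bp window intersects a DNase-sensitive region. The map will come from this line or, failing that, closely related canine B cells. Other peaks will be archived.

Accepting every significant call would overstate enhancer binding, since a quarter or more may occupy closed, predominantly distal sites that rarely pass independent validation. As the filter has limited direct validation and removes some real sites, random peaks from both groups will be checked by ChIP-qPCR.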